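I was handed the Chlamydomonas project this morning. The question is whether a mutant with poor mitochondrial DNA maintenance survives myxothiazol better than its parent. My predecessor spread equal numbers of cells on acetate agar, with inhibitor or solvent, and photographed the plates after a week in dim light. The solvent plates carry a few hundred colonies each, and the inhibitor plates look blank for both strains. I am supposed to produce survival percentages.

Those photographs only tell me that nothing reached visible size in a week. Living cells that divide slowly would look just as blank. I could treat briefly and plate without drug, but that measures recovery. What I need first is a longer incubation on the inhibitor.

I will replate with spares and examine those microscopically on days 5 and 7 for green, enlarging microcolonies. I will count the solvent plates before they crowd, and record treated counts then to catch fast growth. Once the spares show countable colonies, I will score both treated strains on the same day, including small colonies. Percent survival is 100 × treated colonies / solvent colonies for each strain, reported with both dates.

I have no established endpoint for this alga, so I will reserve two or three weeks and follow the spares. Late colonies would suggest tolerance, which I will check by retesting survivors and running a complemented strain and an unrelated inhibitor equally long. I still won't know whether cells grew slowly or waited for the drug to decay.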